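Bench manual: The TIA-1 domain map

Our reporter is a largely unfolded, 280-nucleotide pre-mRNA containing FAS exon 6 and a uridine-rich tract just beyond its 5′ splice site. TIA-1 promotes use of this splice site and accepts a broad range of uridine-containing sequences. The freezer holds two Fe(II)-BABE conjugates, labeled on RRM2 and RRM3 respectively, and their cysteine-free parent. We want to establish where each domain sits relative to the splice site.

1. Keep the reporter's single main tract, because multiple binding registers can spread cleavage too thinly to score.
2. Loosen stray pairing by heating the transcript briefly at 95°C and plunging it into ice. Each 33 µL reaction needs 0.1 µM RNA, 100 mM KCl, 2.5 mM MgCl₂ and 20 mM HEPES-KOH, pH 7.4.
3. **Make the mixture 9% (v/v) in splicing-competent nuclear extract.** Leaving extract out avoids scavengers, but exposes every minor uridine patch to TIA-1. Nuclear proteins probably mask those patches, so the real contacts can stand out better. Reticulocyte lysate will not serve, as its catalase removes the peroxide.
4. Supply 1 mM ATP and 20 mM creatine phosphate. We retain both because omitting them is untested.
5. **Try each conjugate at both 0.9 and 1.2 µM.** Even with affinity around 10 nM, competition may demand about ten proteins per transcript. Give the mock-conjugated parent its own extract-containing tube to measure background.
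6. Let complexes form at 30°C for 30–45 minutes, and cool them for 5–10 minutes.
7. Start cutting with fresh ascorbic acid at 5 mM and H₂O₂ at 0.025%. After 10 minutes on ice, add an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol to quench radicals and denature proteins.
8. Purify the RNA for primer extension. Scale lanes by unchanging background bands so they are comparable, then calculate conjugate intensity divided by parent intensity. Score 2 or above as strong and 1.2–2 as weak. Repeat weak calls, which are erratic.
9. Run a TIA-1 dose series both with and without extract, and adopt whichever condition repeatedly scores highest. The recipe has only slender, qualitative support.
10. Verify that both variants still promote exon inclusion and that tract or RRM-surface mutations abolish cleavage. This ties the map to specific binding, although it does not prove that each contact drives inclusion.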